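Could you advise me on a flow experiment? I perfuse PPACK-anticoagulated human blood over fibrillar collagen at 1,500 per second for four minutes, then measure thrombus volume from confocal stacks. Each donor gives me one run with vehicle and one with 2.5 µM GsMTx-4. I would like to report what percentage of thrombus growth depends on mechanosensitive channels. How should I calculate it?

At 2.5 µM, GsMTx-4 also cuts calcium responses through the ATP-gated channel P2X1 by about 40%, and P2X1 helps thrombi grow in whole blood. Your vehicle comparison can therefore overstate the mechanosensitive share.

Split each new sample into four solvent-matched arms: vehicle, GsMTx-4, 1 µM NF449 to block P2X1 fully, and both drugs. Compare the volume with both drugs (NG) against NF449 alone (N), calculating 100 × (1 − NG/N) per donor. Report this as the percentage of thrombus volume sensitive to GsMTx-4 when P2X1 is blocked.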